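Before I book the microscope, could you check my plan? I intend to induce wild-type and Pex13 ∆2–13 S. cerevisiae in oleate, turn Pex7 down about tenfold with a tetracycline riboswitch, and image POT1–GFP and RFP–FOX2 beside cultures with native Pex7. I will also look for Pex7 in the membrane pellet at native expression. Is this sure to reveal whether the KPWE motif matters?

Yes, provided that the depletion works equally in both strains. For your deletion, cargo and growth condition, the effect is established. Ordinary Pex7 levels disguise the defect, but a tenfold cut leaves much of the mutant's POT1–GFP in the cytosol while wild-type import and RFP–FOX2 hold up. Expect extra Pex7 in the mutant's pellet too, though that won't prove it is inside the matrix. Add a Pex7 blot of the cultures you image, book the microscope, and report that pattern as a need for the motif when carrier is scarce.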